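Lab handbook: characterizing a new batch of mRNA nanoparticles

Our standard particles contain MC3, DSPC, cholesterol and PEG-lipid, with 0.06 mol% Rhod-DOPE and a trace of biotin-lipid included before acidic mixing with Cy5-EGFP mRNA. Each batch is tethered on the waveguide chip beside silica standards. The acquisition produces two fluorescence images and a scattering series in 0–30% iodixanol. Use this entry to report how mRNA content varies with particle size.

Rhodamine brightness in these particles is roughly proportional to volume, probably because cationic MC3 captures the anionic dye internally during mixing. Expect Cy5/rhodamine to be almost size-independent, without the rise a shell label would produce.

1. Fit radius and refractive index to bead-normalized scattering with the Rayleigh–Gans–Debye model, because size must be independent of fluorescence. Exclude poor fits and sizes where scattering levels off.
2. Correct all channels for field decay, which dims large particles. Divide fluorescence by the particle-averaged exp(−z/d), for height z and intensity decay length d.
3. Separate empty particles, since they would distort the cargo fit.
4. Fit log–log slopes against radius for Cy5 (a) and rhodamine (b). This is the deciding step, as 3 signifies volume and 2 signifies area.
5. Report (r₂/r₁)^(a−b) to quantify the ratio's size dependence.
6. Plot log rhodamine against log Cy5 to sidestep sizing errors. Uniform loading should give 1, versus 2/3 for a surface dye.
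7. Include a labelled PEG-lipid batch, because it does report area. Recheck whenever the recipe changes, as the evidence covers only MC3.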